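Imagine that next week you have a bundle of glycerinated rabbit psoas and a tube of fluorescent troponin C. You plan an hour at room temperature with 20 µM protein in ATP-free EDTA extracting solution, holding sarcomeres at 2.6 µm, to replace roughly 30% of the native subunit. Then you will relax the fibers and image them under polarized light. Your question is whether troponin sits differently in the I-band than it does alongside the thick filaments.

You should expect the I-band to be brighter, and you will be tempted to call that your answer. But partial exchange in rigor labels the sarcomere unevenly. Troponin C comes out brighter in the I-band, and regulatory light chain comes out brightest near the middle of the thick filament. Perhaps protein reaches uncrowded sites more easily, or perhaps attached myosin changes how readily subunits swap. The brightness alone cannot tell us why.

Not every lab gets the same result, so look at your own fibers. Write down the sarcomere length during exchange, and measure your point spread function, or PSF. Build a sarcomere with evenly labeled thin filaments, blur it with that PSF, and lay it over your total intensity profile. Don't skip the blur, because at a width of around 500 nm, even perfectly labeled filaments fade at their tips. If the curves agree, keep one label density. If they don't, fit a density for each zone.

Now comes the step that matters most. Excite parallel and then perpendicular to the fiber, and collect both emission polarizations each time. Those four signals give you P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament. Double the label and all four signals double, so P2 stays put. For relaxed troponin C, its profile is flat even while brightness rises and falls.

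Remember that you see only labeled molecules, and that neighboring zones bleed together. So fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ρ for density and ⊗ for convolution. Start nonspecific binding at 10% and let it adjust. Your sarcomere average should resemble whole-fiber values, though that won't validate either band.

Claim a structural difference only when it appears in fitted P2 and survives both uniform and zonal densities.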